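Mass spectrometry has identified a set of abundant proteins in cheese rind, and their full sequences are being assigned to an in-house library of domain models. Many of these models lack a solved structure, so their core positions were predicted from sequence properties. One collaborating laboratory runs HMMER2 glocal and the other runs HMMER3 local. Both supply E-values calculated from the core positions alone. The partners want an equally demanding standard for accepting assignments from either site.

A wrong match reaches either laboratory's table only if its program reports it. The relevant probability for program p is therefore

F_p(t) = P(core E ≤ t | wrong superfamily, reported by p).

The programs differ in alignment mode, filtering and score statistics, so nothing makes their two functions equal. Discarding forced loop penalties suggests that HMMER2's should be higher. However, HMMER3 reports fragments already selected for scoring well, which is probably one reason the order is reversed. Roughly, F_3(0.1) is 0.8 and F_2(0.1) is 0.5.

Equal stringency requires F_2(t_2) = F_3(t_3) = α, the tolerated fraction of reported errors. To solve this, search proteins of known superfamily at both sites, rescore them, and collect hits outside all of their superfamily's models. Sort each program's N negatives by increasing core E-value and take the value at rank αN, rounded down, as its cutoff.

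Expect t_3 to lie around t_2/100 to t_2/1,000. This range is tentative, especially for a custom library, so test both cutoffs on superfamilies withheld from the calculation.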